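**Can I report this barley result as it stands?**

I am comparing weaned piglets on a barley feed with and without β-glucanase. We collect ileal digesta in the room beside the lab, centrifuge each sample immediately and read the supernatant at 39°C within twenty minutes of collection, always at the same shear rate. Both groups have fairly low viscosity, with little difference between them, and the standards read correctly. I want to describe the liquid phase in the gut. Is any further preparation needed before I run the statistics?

**Best answer:** You can go ahead with the readings you have.

Low viscosity on a β-glucan diet deserves suspicion when the digesta have been frozen. Freezing and thawing can hide the thickening, probably through aggregation. In that case, you would measure before and after 10 minutes at 80°C, controls included.

Your samples went from piglet to instrument within twenty minutes, so there was no freezing to cause that loss. Fresh, unheated material at body temperature is the preferred choice for your question. Heating can raise viscosity even in controls and could take your values further from conditions in the animal.

Compare the groups as your design requires, using the pen as the experimental unit if feed was assigned by pen. Log-transform the values if their spread grows with the mean. Give the difference or ratio with a confidence interval, so readers can see how large an enzyme effect remains plausible. State the temperature, shear rate and time since collection, and mention that supernatant readings leave out any contribution from insoluble particles.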